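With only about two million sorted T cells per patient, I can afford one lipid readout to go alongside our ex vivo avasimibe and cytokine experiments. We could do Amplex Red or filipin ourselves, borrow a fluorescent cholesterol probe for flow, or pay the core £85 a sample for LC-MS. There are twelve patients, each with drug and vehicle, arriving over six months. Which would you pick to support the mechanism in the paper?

I'd pay for LC-MS, measuring cholesteryl esters, free cholesterol, hexosylceramide and ceramide in one extract. At £2,040 for 24 samples, it's your best chance of showing that avasimibe inhibited esterification, and banking pellets avoids six months of staining variation. Include the two sphingolipids because avasimibe can also suppress glucosylceramide synthase (GCS), at least in activated CD4 cells.

1. Pilot it on healthy donor cells at your real cell number, dose and stimulation, since T cell ester pools are small. Confirm that the price covers all four classes.
2. Aim for about 500,000 cells per condition, and use their supernatants for secreted cytokines.
3. Wash twice in cold PBS to remove serum esters, count, snap freeze and store at −80°C. Take a medium-only blank through the same steps.
4. Extract and run everything together in random order, with deuterated standards and pooled QCs. Normalise to cell number and analyse as patient pairs. A consistently lower hexosylceramide/ceramide ratio with drug suggests reduced GCS activity.

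Lower esters would support target engagement, though tying the cytokines to SOAT needs a second inhibitor or a knockout, which you can do in donor cells. Use pactimibe, which spares GCS, alongside the selective GCS inhibitor eliglustat, and see which reproduces the cytokine effect.

Choose flow instead if your claim is specifically about accessible plasma membrane cholesterol, or the pilot can't detect esters, provided the probe is a binding type such as ALOD4 or D4H. Keep the inhibitor controls either way. I'd skip filipin, which bleaches and misses esters, and Amplex Red, which estimates them as a small difference between two large readings.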